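A test that depends on one local feature overlooks every variant lacking it. I've been reading about papillomavirus integration, which PCR detects when a break interrupts a short stretch of viral DNA. Breaks elsewhere leave that stretch intact, so those integrations go uncounted.

Likewise, antiserum against a protein's tail can stop binding once a tag is attached there, possibly because it needs the free end. The blot then suggests complete depletion although the protein is still present.

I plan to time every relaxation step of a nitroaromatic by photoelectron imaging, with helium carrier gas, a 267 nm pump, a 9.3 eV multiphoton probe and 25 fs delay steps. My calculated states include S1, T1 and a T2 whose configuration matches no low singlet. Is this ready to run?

I too am trusting one detector with several variants, any of which might lack what it responds to. Ionization usually leaves the existing hole in place. If T2's hole is deep, its cation state may be out of reach, leaving T2 as unseen as the tagged protein. I could report subpicosecond T1 formation when it takes several picoseconds.

Since a slow step could pass for an instantaneous one, I'm not ready. For each state I'll subtract the gap to its correlated cation, at the excited state's geometry, from 9.3 eV. A negative or marginal remainder calls for an extreme-ultraviolet probe. I'll also run 267 nm transient absorption in hexane, looking for a matching picosecond decay and rise.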